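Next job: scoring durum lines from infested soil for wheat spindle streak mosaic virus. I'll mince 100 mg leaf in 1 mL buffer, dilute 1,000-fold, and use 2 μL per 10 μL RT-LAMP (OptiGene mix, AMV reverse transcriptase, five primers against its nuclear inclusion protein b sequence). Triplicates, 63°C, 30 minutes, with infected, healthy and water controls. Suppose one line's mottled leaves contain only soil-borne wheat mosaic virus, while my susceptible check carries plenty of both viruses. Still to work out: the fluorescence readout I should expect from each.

If I imagine scoring these plants wrongly while every control behaves, the first route is cross-reaction. Neither healthy leaf nor water contains soil-borne wheat mosaic virus, so neither would expose it. But that virus is a furovirus, whereas wheat spindle streak mosaic virus is a bymovirus in a different family. They share a vector and similar symptoms, without close sequence similarity. The furovirus has its own polymerase but no closely matching NIb sequence, and LAMP needs at least six sites recognised in the right order and spacing. Accidental amplification is very unlikely.

The opposite error would be a false negative from my crude extract, which a separately prepared infected control might miss. I start at about 100 micrograms of leaf per microlitre, so after dilution each reaction receives roughly 0.2 micrograms of tissue equivalent. That could miss a very weak or patchy infection, but a heavily infected leaf should still supply ample template, and the dilution leaves little inhibitor. The second virus should not mask the target in the check, since its RNA is not amplified and consumes virtually no reagents.

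I therefore expect the susceptible check to give a steep, sigmoidal fluorescence rise in all three wells within 30 minutes, like the infected control, with a matching annealing peak if I run that step. The line carrying only soil-borne wheat mosaic virus should stay at baseline, like the healthy and water controls, despite its mottling. I would score the check positive and that line negative for wheat spindle streak mosaic virus. The negative is correct for this target, although it does not by itself establish resistance.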